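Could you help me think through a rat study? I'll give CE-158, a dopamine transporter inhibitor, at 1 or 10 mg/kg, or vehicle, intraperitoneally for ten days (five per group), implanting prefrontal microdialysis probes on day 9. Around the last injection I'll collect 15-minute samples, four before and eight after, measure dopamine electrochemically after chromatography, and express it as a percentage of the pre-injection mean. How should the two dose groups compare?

Let's sketch what sets the signal. Blocking the dopamine transporter slows clearance, so extracellular dopamine should rise with dose. In prefrontal cortex, that transporter is sparse and the noradrenaline transporter clears much of the dopamine. We should therefore expect a smaller rise than in striatum, though that gives us no reason to reverse the dose order.

Now we look at the denominator. Nine earlier doses could shift baseline through residual drug or adaptation. Suppose, purely for illustration, that the low dose adds 20% and the high dose adds 100% of a normal baseline. The high-dose baseline would have to rise fivefold to erase that difference. Substantial accumulation seems unlikely for a modafinil analogue given a day apart, and adaptation on that scale is also improbable. Our four pre-injection samples let us check by comparing absolute concentrations across groups.

Then we follow the handling and materials. Restraint, the needle and any irritating solubiliser can briefly raise prefrontal dopamine. That could rival the low-dose effect, but ten days of injections should blunt it, and a matched vehicle at equal volume measures it. Overnight recovery allows the initial release from probe injury to subside. Probe recovery and steady losses to tubing largely cancel in the percentages, while prompt analysis or cold, acidified collection limits oxidation. Chromatography should separate the much more lipophilic drug from dopamine before either reaches the electrode. None of these is likely to create or reverse a dose difference.

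We should expect 10 mg/kg to give the larger and longer rise, probably peaking within roughly the first hour and then declining. The 1 mg/kg group should show a small rise or be indistinguishable from vehicle. We can keep the percentage analysis, report absolute baselines beside it, and describe the result as the response to the tenth dose.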